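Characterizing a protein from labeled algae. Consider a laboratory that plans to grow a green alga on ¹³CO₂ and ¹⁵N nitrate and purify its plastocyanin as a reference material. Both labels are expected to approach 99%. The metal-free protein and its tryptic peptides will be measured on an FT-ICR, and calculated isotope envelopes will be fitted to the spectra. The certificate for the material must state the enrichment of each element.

The fit can be no better than the calculated peak positions, so these are verified first. The convenient route of editing the abundances in MATLAB's isotopicdist can produce errors above 15 ppm for proteins and 5 ppm for peptides near complete labeling. A well-calibrated FT-ICR is considerably more accurate than that. One suspected cause is that the function's Fourier settings suit natural abundance, although the edit itself might be at fault.

Such errors matter because more ¹³C with less ¹⁵N gives practically the same envelope shape, distinguished only by a small centroid shift. Opening the tolerance to 5 ppm hides that shift and can favor an incorrect pair, and 2 ppm still discriminates poorly.

The procedure below works for uniformly labeled ubiquitin from E. coli. For an algal protein it is the starting point, with agreement among the fitted species serving as a check.

1. Count the carbons, nC, and nitrogens, nN, and compute M = unlabeled monoisotopic mass + 1.0033548 × nC + 0.9970349 × nN, in daltons.
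2. Set both labels to 100% and compare the lightest simulated peak with M. Then, at 99%, compare the simulated centroids with those from js-emass, which calculates centroids directly.
3. Retain the simulator only if both differences are well below 1 ppm. Otherwise use js-emass and test it against M as well. Investigate the instrument or sample only for a mismatch that remains afterward.
4. With spectra calibrated to 1 ppm, vary both enrichments on a grid spaced at 0.1 percentage point. Pair peaks within 1 ppm and minimize the root-mean-square error in intensity.
5. Give priority to big peptides with strong signals. Weak ones can settle at the edge of the grid, and those solutions should not be trusted.

Uneven labeling gives no single good fit, even with correct masses. Certify a range in that event, and certify one pair of values when the protein and its strong peptides share a clear minimum.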